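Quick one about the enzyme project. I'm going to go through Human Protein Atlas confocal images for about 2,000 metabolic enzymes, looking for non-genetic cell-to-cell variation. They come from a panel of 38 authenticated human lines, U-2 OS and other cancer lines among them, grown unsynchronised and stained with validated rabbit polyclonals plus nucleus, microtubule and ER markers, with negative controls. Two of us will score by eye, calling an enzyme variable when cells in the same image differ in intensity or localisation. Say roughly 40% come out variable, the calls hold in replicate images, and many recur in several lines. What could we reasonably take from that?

The staining steps could create differences of their own. Fixative can mask epitopes, detergent can extract soluble enzymes, and spreading on coated glass changes cell thickness and hence confocal brightness. These effects would need to differ markedly between neighbours to produce calls by eye. Cells in one field share the same treatment, and the microtubule and ER channels reveal damaged, poorly permeabilised or out-of-focus cells, so this should explain only a minority.

The polyclonals could also bind a second, variable protein, which negative controls would miss and replicates would reproduce. Validation makes that unlikely to account for some 800 enzymes, although individual hits deserve an independent antibody.

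Finally, culture lets cancer lines accumulate subclones, which authentication does not exclude. However, a single-copy change typically shifts expression modestly, and unrelated lines are unlikely to repeatedly carry subclones that visibly alter the same enzymes.

The reasonable reading is that cell-to-cell variation in enzyme abundance or localisation is widespread, affecting roughly 40% by this criterion, and that the recurrent cases are probably largely non-genetic. That includes cell-cycle and local-density effects, since the cultures are unsynchronised. The images do not establish differences in metabolic flux, and confirming a non-genetic origin for a particular enzyme would require showing that single-cell clones regenerate the variation.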